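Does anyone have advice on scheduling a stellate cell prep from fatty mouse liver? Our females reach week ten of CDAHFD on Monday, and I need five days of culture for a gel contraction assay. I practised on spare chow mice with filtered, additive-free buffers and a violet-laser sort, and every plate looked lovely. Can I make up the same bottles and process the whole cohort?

Change the bottles first. CDAHFD preparations can be consistently contaminated in hands that keep chow cultures clean. The likely source is gut bacteria already in the liver, which no filter will reach.

Every buffer after the EGTA perfusion, from digestion through staining and sorting, should contain 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Continue antibiotics in culture, as some bacteria may survive. These are working doses with unknown effects on contraction, so give controls the same.

Before committing the cohort, try one mouse beside a chow control and a buffer-only well, checking daily. If only the diet culture grows bacteria, follow up with liver 16S qPCR.

Your sort also needs attention. Despite the fibrosis, about a third of gradient cells will be packed with droplets that glow green as well as blue. Gate them against chow, avoid FITC labels, and use a 100 µm nozzle at 25 psi because they break easily. They appear to be stellate cells, but check for macrophages by co-staining CD45, F4/80 and desmin.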